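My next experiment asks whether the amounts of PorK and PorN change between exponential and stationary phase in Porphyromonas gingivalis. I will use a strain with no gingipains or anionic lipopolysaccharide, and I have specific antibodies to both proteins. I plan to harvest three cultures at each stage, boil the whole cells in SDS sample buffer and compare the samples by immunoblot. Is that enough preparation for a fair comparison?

It is enough. These proteins need special handling when you isolate their rings on a gradient. In your strain, OmpA-like proteins overwhelm that fraction under a protocol using lysozyme before lysis, and the remedy is to lyse first, then digest and wash the high-speed pellet. Boiling whole cells in SDS involves no enrichment of large particles, so nothing gets concentrated alongside the rings. Your antibodies will pick out the two proteins from the total mixture.

1. Harvest equal amounts of cells by optical density, keeping them cold and adding protease inhibitors.
2. Resuspend promptly in reducing SDS sample buffer and boil for 5 to 10 min.
3. Load both growth stages on the same gel, along with a dilution series to establish the linear range.
4. Transfer, record a total-protein stain, and probe for PorK at about 60 kDa and PorN at about 45 kDa.
5. Normalise each band to the total protein in its lane, and compare stages separately for each antibody, treating cultures as replicates.

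Use the boiled whole-cell samples just as you proposed.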